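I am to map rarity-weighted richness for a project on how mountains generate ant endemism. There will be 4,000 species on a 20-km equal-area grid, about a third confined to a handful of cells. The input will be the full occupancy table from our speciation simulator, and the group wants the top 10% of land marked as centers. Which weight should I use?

Many very small denominators make me pause. A ratio can soar for reasons unrelated to what it claims to measure, and then it picks out the wrong cases. Disease genes look exceptional in interaction networks partly because their biological functions occupy unusual positions anyway.

With museum ants, the intruding quantity is how poorly a species is known. One specimen becomes one little buffer, its inverse area is huge, and the collecting site turns into a hotspot. There I would start by adding 60,000 km² to each area A.

But that needs a sampling step between the true range and the mapped one, and I have none. The simulator lists every occupied cell, so a species in five cells really occupies five. Damping would only flatten the endemism we want to study. I'll use ordinary 1/A, sum by cell and mark the top 10%.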